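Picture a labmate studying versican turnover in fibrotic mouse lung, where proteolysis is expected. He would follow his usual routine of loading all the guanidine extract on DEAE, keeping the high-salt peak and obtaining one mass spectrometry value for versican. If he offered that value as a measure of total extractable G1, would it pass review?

These intensities come from molecules selected for their glycosaminoglycans, which cleaved G1 may lack. In aneurysmal human aorta, the column separates out that fragment, lowering G1 signal despite proteoglycan enrichment, and a single versican value can hide the drop. Mouse lung may or may not behave alike. He can check by immunoblotting for small G1 bands present in the extract but depleted from the peak. Ask him to save extract before loading, measure G1 there, and report it separately from the versican total.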